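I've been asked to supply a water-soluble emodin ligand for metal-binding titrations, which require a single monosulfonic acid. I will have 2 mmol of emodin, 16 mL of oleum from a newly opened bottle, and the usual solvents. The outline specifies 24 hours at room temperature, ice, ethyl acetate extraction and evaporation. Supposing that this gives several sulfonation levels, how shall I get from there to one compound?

The obvious worry is oleum weakened by damp air, but a new bottle disposes of that. What interests me more is the assumption that a quench fixes the product distribution. A stopping step can leave some reactivity behind, and then the species first present are gradually replaced by their products. Protein chemists meet this when they block thiols to preserve a disulfide between two partners. Much of the linkage can still vanish during unfolding, probably because one buried cysteine survives the blocker.

My ice destroys sulfur trioxide, but some acid and water will follow the products, and presumably these can cleave the sulfonic acid groups off again. If I fractionate at once, I'll be chasing a changing mixture and throwing away material that would have become my ligand.

I would have guessed that only the most labile group leaves, stranding some disulfonic acid. For emodin that guess is wrong. Both di- and trisulfonated forms end up as one monosulfonic acid after about three hours in acetonitrile/hexane at room temperature.

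So I'll take a timed spectrum, then stir all the crude in that mixture without neutralising or rigorously drying it. At one and three hours I'll examine both layers and any solid against an internal standard, watching for free emodin. When the polysulfonated signals are gone, I'll purify on silica with 10:1 ethyl acetate/ethanol.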